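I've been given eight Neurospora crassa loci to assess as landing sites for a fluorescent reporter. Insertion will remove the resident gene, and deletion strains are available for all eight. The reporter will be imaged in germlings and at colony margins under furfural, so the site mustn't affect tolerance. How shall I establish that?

I'm being asked to show that a change is harmless across two quite different situations. Finding no effect in one leaves the other open, since a defect may be visible only under certain conditions.

A quick growth curve could thus approve a bad site, and we'd mistake its defect for the normal furfural response. Losing a gene can impair Neurospora on furfural agar without altering its microplate curve. That is unexplained and sparsely documented, so I can't guess which loci might do it.

Absorbance alone won't pass a site. I'll test all eight in liquid and on agar, in triplicate with wild type, at 0, 30 and 60 mM after calibrating each format. I'll score germination at four and six hours, lag, and several days of hyphal extension separately, each against untreated growth. A locus qualifies only if it matches wild type throughout.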